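Picture two tubes on ice, holding the human and mouse versions of the cell-death protein BAK. Add an antibody, then trigger the protein, and only the human version is blocked. Species specificity? Pre-incubate warm and both are inhibited. Mouse BAK just binds more slowly, perhaps because a loop has to shift.

Now picture an enzyme crystal bathed in a sulfated imitation of its substrate. At a pH where the true substrate binds, the site stays empty. Make the bath more acidic and the imitation can bind, possibly because neighbouring groups gain protons. Each time, conditions borrowed from one molecule have made another look incapable.

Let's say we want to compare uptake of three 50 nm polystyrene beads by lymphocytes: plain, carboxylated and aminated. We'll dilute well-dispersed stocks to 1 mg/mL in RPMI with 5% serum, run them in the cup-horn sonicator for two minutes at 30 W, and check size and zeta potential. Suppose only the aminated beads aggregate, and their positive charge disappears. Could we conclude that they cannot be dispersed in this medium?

Notice that we would have tried three candidates under just one procedure. Failure there may only mean that the procedure fits the others better. The sonicator is our ice bucket, or our soaking pH, and the aminated bead is our mouse protein. We would underrate its dispersibility, and perhaps abandon a usable medium.

Here is what you couldn't deduce from those examples, and its mechanism is unknown. Sonication itself aggregates these beads. Simply vortex them and most are single at first, even at around minus five millivolts. So divide the dilution, sonicate one part, vortex the other, and read both straight away by light scattering, with a medium blank. If the vortexed part gives one main peak near bead size and a polydispersity index around 0.2, keep your medium, skip sonication and dose promptly.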